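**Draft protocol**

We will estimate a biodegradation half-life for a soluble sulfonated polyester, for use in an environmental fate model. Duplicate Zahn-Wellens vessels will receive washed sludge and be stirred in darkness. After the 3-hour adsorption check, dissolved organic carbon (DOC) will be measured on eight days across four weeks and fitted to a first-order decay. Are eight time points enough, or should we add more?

**Comments**

Before refining the schedule, consider what the curve represents. A loss with several routes runs faster than any one of them, and denser sampling cannot remove that bias. Cysteine assays have a comparable problem when their capping reagent collects reversibly bound cysteine along with the free form, so that the free pool looks too large.

Your extra route is probably sorption of fragments to sludge or glass. The half-life could come out too short, and the model would treat surviving material as destroyed. A clean 3-hour check cannot rule this out, because the fragments form later. Change the measurement first:

1. Use replicate sealed bottles with pressure sensors and CO₂ traps, including blanks and a reference.
2. Load 100–500 mg solids/L, at 2.5–4 mg solids per mg test carbon.
3. Log oxygen uptake for 28 days, and measure initial and final DOC in the same bottles.
4. Fit net uptake, as a fraction of theoretical demand, but treat any half-life as specific to this sludge-rich test, since your fate model needs rates from a simulation test in water, sediment or soil. If it levels off low despite high DOC removal, report that plateau instead of a half-life.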